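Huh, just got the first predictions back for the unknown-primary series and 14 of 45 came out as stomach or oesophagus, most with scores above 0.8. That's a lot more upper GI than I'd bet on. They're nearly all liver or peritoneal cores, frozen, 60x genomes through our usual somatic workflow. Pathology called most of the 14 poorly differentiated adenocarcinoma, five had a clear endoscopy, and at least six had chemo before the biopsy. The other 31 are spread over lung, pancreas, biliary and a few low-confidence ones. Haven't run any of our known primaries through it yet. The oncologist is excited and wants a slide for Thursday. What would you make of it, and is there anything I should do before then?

I'd suspect that chemotherapy is inflating the count. Fluorouracil and capecitabine leave T>G mutations closely resembling SBS17b, a hallmark of oesophageal and gastric adenocarcinoma, so a classifier trained on untreated primaries could confidently call a treated colorectal or pancreatic cancer upper GI. Some calls may well be right, though. Gastric cancer often spreads to these sites, and endoscopy can miss diffuse disease.

The other main possibility is that stomach is the model's default for tumours it can't place, because of low purity, pipeline differences or a type missing from training. A score of 0.8 doesn't mean 80% correct until you've checked it on your own material.

Before Thursday, I'd do these in order:

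- Run your known primaries through unchanged, ideally 20 to 30 including treated colorectal and pancreatic metastases and some true upper GI cases. False stomach calls only in treated cases implicate therapy, while false calls throughout suggest a pipeline or model problem. In that case, confirm that only PASS variants went in and look for one substitution class inflated across tumour types, especially in guanine runs, since a single recurring artefact can push many predictions the same way. Rerun without the suspect variants to test it.

- Get drug names and dates for all 45, and compare SBS17 levels and upper GI calls by fluoropyrimidine exposure. Strong SBS17 in an untreated patient supports the prediction.

- Remove T>G mutations in the CTT context and rerun, with known upper GI cases as controls, since real ones may weaken too. Calls that survive are more convincing.

- Check purity, mutation count, runner-up class and drivers for the 14. APC with KRAS suggests colorectal, IDH1 or an FGFR2 fusion suggests biliary, and CDH1 or RHOA supports diffuse gastric, although CDH1 also fits lobular breast.

Ask pathology to revisit the doubtful ones, starting with the five clear endoscopies, using CK7, CK20, CDX2, SATB2 and, where relevant, PAX8 or GATA3.

I'd still make the slide, labelled as preliminary, with the 14 split into treated, untreated and unknown. Tell the oncologist about the chemotherapy issue today, and that these calls shouldn't guide treatment yet.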